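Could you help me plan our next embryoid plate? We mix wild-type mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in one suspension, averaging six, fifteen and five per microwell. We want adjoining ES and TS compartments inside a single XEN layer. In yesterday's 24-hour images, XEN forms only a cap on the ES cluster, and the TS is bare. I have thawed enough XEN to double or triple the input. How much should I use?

Most people would double the XEN to finish the coat, but I would stay near five. Your cap is a normal intermediate. XEN and TS compete for the ES surface, and XEN grips it harder. Five cells cannot cover the cluster during sorting, so TS attaches, and XEN spreads over both later. Ten can seal off the ES first, with no change in anyone's adhesion. Cells lose mobility and largely stop sorting within 24 hours, so waiting is unlikely to rescue that.

Here is the plan.

1. Make doublets of each unlike pair and compare contact angles after an hour. Larger angles suggest stronger adhesion. Expect XEN–ES first, then ES–TS, then XEN–TS.

2. If the ES–TS contact you need ranks below XEN–ES, keep XEN too scarce to cover the ES early.

3. Hold ES at six and TS at fifteen, and seed three, five, seven and ten XEN per well.

4. Stain all three lineages on days 1 and 3. Complete enclosure of ES on day 1 warns of too much XEN.

5. Record whether ES directly touches TS, and whether XEN surrounds both or only ES. An unbroken coat alone does not count as success.

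6. Choose a dose that keeps the contact and covers both compartments by day 3.

Even then, expect only about one in seven wild-type structures to be correct. Count split ES or TS compartments separately, because they are linked to variable cadherin expression. Overexpressing E-cadherin in ES and P-cadherin in TS can lift the yield to roughly two in five, but extra cadherin in XEN causes missorting.

The evidence for five versus ten is thin, and other labs' results are mixed, so let your own series decide. Random loading will give some variation at every dose. Retest if you change ES number, cell size or lines, stagger the additions, or use induced endoderm.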